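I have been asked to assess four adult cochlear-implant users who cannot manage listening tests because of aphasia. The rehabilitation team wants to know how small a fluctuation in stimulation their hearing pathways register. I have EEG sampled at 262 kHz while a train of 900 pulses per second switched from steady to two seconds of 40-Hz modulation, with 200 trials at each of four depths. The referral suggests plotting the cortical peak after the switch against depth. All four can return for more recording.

I should test the 40-Hz steady-state response during the modulated seconds. In implant users, the peak after the switch usually vanishes below full depth even while neurons follow the envelope, so that plot could make these patients look far less sensitive than they are.

The implant's artifact also contains 40 Hz. I will take the opposite mastoid against Cz and, before filtering, interpolate linearly from 100 µs before each pulse to 900 µs after. At the return visit, I need five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag in degrees against frequency, divided by 360, gives latency in seconds. A delay of 30–50 ms supports a neural source, while one near zero makes that patient unmeasurable.

Then I can apply Hotelling's T² to each depth's complex 40-Hz Fourier coefficients and report the shallowest depth with p < 0.05 as an upper bound on encoding threshold. I must tell the team that this is unvalidated against perception, and that a missing response does not prove missing encoding.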